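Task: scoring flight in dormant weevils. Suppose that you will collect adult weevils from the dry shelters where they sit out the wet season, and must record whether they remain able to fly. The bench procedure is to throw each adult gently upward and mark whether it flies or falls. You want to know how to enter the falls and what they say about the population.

Enter falls as "no flight shown". Dormant Luprops tristis beetles fall when tossed yet fly from a wet tile, so check for the same in weevils. Compare about 20 tossed, 20 on an earthen tile half covered with water in a tray, and 20 on a dry tile. Match conditions, waiting time and slippery tile barriers. Keep tossing if it works as readily, and otherwise adopt a tile that produces flight. If neither does, verify the setup with active weevils, and dissect before reporting degenerated muscles.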